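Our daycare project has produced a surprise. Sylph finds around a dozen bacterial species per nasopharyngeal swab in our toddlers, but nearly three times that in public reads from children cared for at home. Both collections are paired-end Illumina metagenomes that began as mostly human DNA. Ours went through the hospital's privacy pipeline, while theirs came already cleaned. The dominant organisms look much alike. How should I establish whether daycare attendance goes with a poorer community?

The usual first move is a rank test on the two sets of counts. That would confound childcare with human read removal. If your hospital uses very-sensitive-local, unpaired Bowtie2, its settings alone could remove about two-thirds of detected species, which is the size of your gap. Similar dominant organisms offer no reassurance, because rare species go first.

Start by obtaining both filtering commands and the least processed reads available, and store those reads with restricted access.

Next, put both collections through two Bowtie2 runs against T2T-CHM13. Use default end-to-end settings for one, and `--very-sensitive-local` with mates unpaired for the other. Drop any pair in which either mate aligns. Include the public data, since previously cleaned reads can still lose most of their species. If your earlier files are gone, only the strict comparison may be possible.

Profile everything with one Sylph version and database. Work out 1 − (sensitive count / default count) per child, and examine Shannon diversity and evenness too. If the public counts sink to yours, processing may explain the surprise. This check matters most, particularly as evidence for the expected drop is confined to nasal samples and Sylph.

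Then investigate what vanished. Model each species with a fixed filter effect and a random sample effect. Among survivors, lower estimated average nucleotide identity loosely suggests bacterial reads were discarded, while higher identity suggests human interference was cleared. Examine several, since low-GC genomes may be more vulnerable. For key missing species, map rejected reads to bacterial and human references. Whole-read bacterial hits throughout the genome favour true loss, whereas superior human hits favour an artefact.

Finally, present both sets of counts, treating neither as the truth, and test daycare only between identically filtered samples. Archive the sensitive version publicly, without claiming that an empty repeat search proves anonymity.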